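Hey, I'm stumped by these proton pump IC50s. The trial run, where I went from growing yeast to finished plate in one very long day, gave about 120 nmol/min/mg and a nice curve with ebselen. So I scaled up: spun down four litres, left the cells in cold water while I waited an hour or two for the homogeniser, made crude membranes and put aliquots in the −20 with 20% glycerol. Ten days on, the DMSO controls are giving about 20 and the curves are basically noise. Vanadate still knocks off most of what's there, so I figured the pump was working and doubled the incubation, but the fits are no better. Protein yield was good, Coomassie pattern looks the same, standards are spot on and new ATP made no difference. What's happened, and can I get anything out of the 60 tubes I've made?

My best bet is that the wait in water and storage at −20 together left little or no pump activity. Without glucose, Pma1 loses its activating phosphorylation, so activity falls severalfold while the band stays the same. Frozen storage can halve it or worse, even with glycerol. Vanadate also inhibits ABC transporters such as Pdr5, so your remaining signal may all be background, which grows with longer incubation too.

Adding glucose won't reactivate the tubes, and I doubt they'll give IC50s, but test one. Run no inhibitor, 400 µM vanadate and 40 µM oligomycin in parallel, alongside fresh, unstarved membranes. Oligomycin blocks that background and spares Pma1, so pump activity is the rate with oligomycin minus the rate with vanadate.

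- Try three to five times more membrane at pH 6.5 with 5 mM MgATP, checking linearity.
- If the corrected signal gives Z′ above about 0.5, use them for rough ranking. Extra protein soaks up thiol-reactive ebselen and shifts its IC50, so don't pool results with the trial.
- If it's within replicate scatter, call it undetectable and keep them as blot controls.

For reportable IC50s, I'd remake membranes and assay them that day. Harvest once the homogeniser is free, or give waiting cells 2% glucose for 10 minutes at 30 °C just before lysis. Keep glucose in the cold lysis buffer. Snap-frozen single-use aliquots at −80 may keep better, but compare one thawed tube with the fresh result before committing compounds.

To confirm the cause, split a small culture after the same wait, give half the glucose treatment, and lyse both with glucose only in that half's buffer. Assay fresh, then after a week at −20 and −80. If both start low, suspect heating in the homogeniser and compare with your trial lysis method.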